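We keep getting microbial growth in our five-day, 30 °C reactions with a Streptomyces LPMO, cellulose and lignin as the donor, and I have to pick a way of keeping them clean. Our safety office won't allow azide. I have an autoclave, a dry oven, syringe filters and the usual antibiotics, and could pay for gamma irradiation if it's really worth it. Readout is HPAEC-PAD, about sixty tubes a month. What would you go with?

I'd use aseptic setup plus antibiotics and leave the lignin unheated, since autoclaving or baking can change its reducing power. Gamma irradiation is unlikely to be worth it for sixty tubes a month.

- Autoclave the cellulose in water for 20 minutes at 121 °C, along with tubes and tips. If it's PASC, wash it with sterile water instead.
- Filter the buffer and enzyme through 0.22 µm low-binding PES.
- Add chloramphenicol at 30 µg/mL, plus amphotericin B at 2.5 µg/mL for fungi, and incubate in the dark. Substitute carbenicillin at 100 µg/mL if your expression host resists only chloramphenicol. Avoid kanamycin and streptomycin, which respond on PAD, and minimize ethanol and DMSO, which also interfere.
- Combine dry lignin, cellulose and enzyme in one session, since a long warm hold before adding enzyme can lower yield. This may not apply to your system, so compare with fresh tubes before premixing batches.
- Use a separate tube for each time point so nothing gets reopened.

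Before committing, compare 24-hour yields with and without antibiotics, including enzyme-free blanks to reveal extra peaks. Plate each ingredient and a day-five reaction on LB and a fungal medium, because microbes can eat your products before growth is visible.

If the lignin still seeds growth, or the antibiotics interfere, wet each weighed portion with 70% ethanol and dry it completely in its tube in a sterile hood, which retains the soluble phenolics that appear to carry the electrons. Spores can survive that, and only then would I irradiate one large dry batch. Recheck donor activity after either treatment.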